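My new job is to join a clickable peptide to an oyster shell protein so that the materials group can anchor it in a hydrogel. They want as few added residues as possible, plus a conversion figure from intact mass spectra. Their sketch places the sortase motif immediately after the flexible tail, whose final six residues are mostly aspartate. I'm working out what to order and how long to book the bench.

I should order it with one glycine ahead of the motif and book at least four hours at room temperature. The sketch relies on flexibility, yet neighboring aspartates can keep sortase sluggish and leave protein unjoined. Ten glycine-serine residues could shorten the wait to around thirty minutes, but staying near native matters more here. Support for these times is thin, and less peptide could lengthen them. I'll therefore take spectra every half hour with our actual peptide concentration, tracking product as a share of product, substrate and hydrolyzed protein until it stops climbing.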